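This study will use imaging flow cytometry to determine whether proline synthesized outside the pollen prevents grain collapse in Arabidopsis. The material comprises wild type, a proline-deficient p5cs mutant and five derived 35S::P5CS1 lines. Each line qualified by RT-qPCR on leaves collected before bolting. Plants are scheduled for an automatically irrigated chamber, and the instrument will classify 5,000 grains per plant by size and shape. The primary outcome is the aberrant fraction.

Expression was verified only before bolting. 35S-driven P5CS can fall silent around flowering, so standard irrigation biases the outcome toward no rescue, however many grains are imaged. Excluding affected lines could eliminate the entire sample.

Each genotype will therefore be divided between plain water and 100 mM NaCl (5.84 g per liter), applied twice a week from flowering onset through final collection. Only flowers that develop during treatment will be sampled. The primary contrast will be salted transgenics against salted untransformed mutants, since salt itself affects proline synthesis. Plants will be the unit of replication.

Salt can restore floral proline, but support for this regime is narrow, so recovery will be verified in at least three inflorescence samples per group. A negative result will count as informative only if salted transgenics clearly exceed salted mutants in free proline and approach untreated wild type.

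Abnormal pollen in salted wild type will trigger a dose reduction. Promoter-GUS staining will check for shifted activity, and crosses onto wild-type pistils will measure mutant allele transmission. A pollen-driven line will provide a positive control, and conclusions about all surrounding tissues will await a tapetum-driven line.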